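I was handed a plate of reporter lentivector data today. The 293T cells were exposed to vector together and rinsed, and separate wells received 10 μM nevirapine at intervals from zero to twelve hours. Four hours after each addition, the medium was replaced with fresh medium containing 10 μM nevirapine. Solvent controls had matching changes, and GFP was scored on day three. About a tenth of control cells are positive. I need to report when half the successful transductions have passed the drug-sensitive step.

Four hours of nevirapine followed by a medium change makes me check what the timing depends on. If the change were meant to release the block, I could not assume synthesis resumed then. Cells can go on making very little cDNA for hours after such a pulse, and a day-three readout would not reveal when they recovered.

But the replacement medium contained the same dose. Once blocked, each well stayed blocked until scoring. Nothing in this experiment depends on a restart, so I can do the standard time-of-addition analysis.

First, I will apply one set of live-cell, singlet and GFP gates to the whole plate. I will confirm that the wells treated at zero hours are close to background, which shows that the drug worked.

Second, I will calculate the escaped fraction for each addition time as (P − B)/(U − B). Here P is the GFP-positive fraction for that time, B is the fraction with drug from the start, and U is the fraction in the matching solvent control. With only a tenth of cells positive, multiple transductions of one cell will have little effect.

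Third, I will plot that fraction against the time the drug was first added, fit a rising curve, and read off where it crosses 0.5. I need observations on both sides of that crossing. If it has not crossed by twelve hours, I will report that bound.

Fourth, I will show the scatter among wells and state that the estimate comes from one plate. Variation between experiments would need independent repeats.

I will describe the answer as the half-time for escape from nevirapine sensitivity among particles that go on to express GFP. Recovery cultures and a restart lag would contribute nothing to that number, so I can begin with the files I have.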